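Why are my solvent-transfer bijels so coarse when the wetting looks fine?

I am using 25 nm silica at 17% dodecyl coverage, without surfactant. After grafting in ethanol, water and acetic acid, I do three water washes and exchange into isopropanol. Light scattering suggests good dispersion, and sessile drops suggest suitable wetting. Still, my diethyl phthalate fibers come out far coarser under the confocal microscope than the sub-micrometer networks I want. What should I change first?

Silica's charge in isopropanol depends on the pH of the last water it sat in, and your three washes leave that near 3. Titrate the aqueous dispersion to pH 7–8 with 0.1 M NaOH before exchanging solvents, starting at 7 for your coverage. Expect domains around a tenth as wide. Sessile drops hardly detect the difference, and the argument that charge hinders adsorption would steer you the wrong way. This rests on one silica and liquid system, so image an untreated portion alongside, including the fiber cores.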